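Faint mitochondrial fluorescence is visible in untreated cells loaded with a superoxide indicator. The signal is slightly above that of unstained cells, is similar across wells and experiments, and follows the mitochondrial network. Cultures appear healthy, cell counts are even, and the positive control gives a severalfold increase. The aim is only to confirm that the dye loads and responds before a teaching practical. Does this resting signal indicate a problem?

No, this is what healthy, properly loaded cells should look like. Respiring mitochondria continually produce a little superoxide, and a small amount of dye also oxidizes during handling, so a faint resting signal is expected. The mitochondrial pattern shows that the dye reaches the right place, and the severalfold rise with the positive control shows that it responds. No further validation is needed for the practical.

Keep the same dye concentration, loading time and cell density on the day. Set the exposure so that the positive control is bright without saturating, then hold it fixed for unstained, untreated and treated cells. Turn off automatic exposure and contrast scaling, which can make the resting signal look as bright as the positive control.

Prepare the working solution fresh and protect it from light. If the session is long, stagger loading so that each group sees cells at a similar time after staining. Have students focus in transmitted light and use a fresh field for each image, because prolonged illumination can itself increase the signal.

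Save a set of the current images as a reference and a backup. It also helps to tell students beforehand that untreated cells should glow faintly, so that they judge the response by the increase over that baseline.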